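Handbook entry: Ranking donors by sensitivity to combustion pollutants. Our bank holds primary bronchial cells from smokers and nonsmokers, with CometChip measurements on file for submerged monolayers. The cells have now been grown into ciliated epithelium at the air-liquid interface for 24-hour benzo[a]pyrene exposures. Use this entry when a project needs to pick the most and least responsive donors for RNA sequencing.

1. Add hydroxyurea and cytarabine basally throughout exposure, because they hold adduct repair sites open as measurable breaks.
2. Center on 0.25 mM and 2.5 µM, respectively. The monolayer recipe, 1 mM and 10 µM, raises control damage in differentiated tissue and could blur rankings.
3. Pilot zero, half, one, two and four times the reduced pair for each donor, since supporting evidence is thin.
4. Include vehicle and 0.57 µg/cm² apical benzo[a]pyrene, roughly where detection begins.
5. Rank donors only with a nontoxic pair that reveals damage without pushing controls above 20–30% tail DNA, leaving room for differences.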